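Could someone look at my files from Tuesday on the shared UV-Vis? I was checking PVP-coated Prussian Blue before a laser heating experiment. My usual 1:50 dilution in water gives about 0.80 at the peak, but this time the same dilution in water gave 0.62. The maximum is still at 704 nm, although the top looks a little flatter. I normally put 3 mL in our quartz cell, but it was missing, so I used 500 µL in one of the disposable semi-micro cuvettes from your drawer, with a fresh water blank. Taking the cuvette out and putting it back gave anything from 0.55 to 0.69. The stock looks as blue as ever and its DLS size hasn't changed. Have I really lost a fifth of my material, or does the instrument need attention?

You probably haven't lost material. Going by your numbers, my best bet is that 500 µL left the meniscus in the beam. Light that bypasses the sample lowers and flattens the peak, and real loss wouldn't make readings jump on reinsertion.

Check these in order:

- Fill the same type of cuvette with 1.5 mL and blank at that volume. A steady reading near 0.80 confirms underfilling.
- If it still varies, the cuvette may be wobbling or its narrow window clipping the beam. Seat it fully with the 10 mm path along the beam, using a semi-micro holder if available.
- If it stays low, measure 3 mL of fresh dilution from well-mixed stock in a full-width cuvette. Ordinary plastic is fine at 704 nm.

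Reinsert the cuvette three times, looking for agreement within about 0.01. The instrument only needs attention if a full, properly seated cell still gives erratic readings or a known standard reads wrong. If you get a steady 0.62 and a second instrument agrees, then the concentration really has dropped.

Repeat the measurement before the laser experiment, since adjusting your concentration to Tuesday's value could leave you with about 30% more material than intended.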